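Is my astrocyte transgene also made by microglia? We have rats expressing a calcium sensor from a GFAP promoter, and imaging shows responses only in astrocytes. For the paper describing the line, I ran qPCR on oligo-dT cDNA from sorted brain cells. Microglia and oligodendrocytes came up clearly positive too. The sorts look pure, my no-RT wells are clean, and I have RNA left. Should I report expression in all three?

**Best answer:** Hold off until you know the RNA's direction. Oligo-dT copies polyadenylated antisense transcripts as well as mRNA, and your PCR cannot tell them apart. Neither pure sorts nor no-RT wells address that. Your imaging also doesn't tell you where RNA is present.

Set up three RT tubes per population. Put only your reverse primer in one to copy sense RNA, only your forward primer in another to copy antisense, and no primer in the third, keeping the enzyme. That last tube measures self-priming, and a strong signal there means you need tagged primers. Run nontransgenic cells too. Read copies off standard curves, subtract background, and give sense copies (S) with S/(S+A), where A is antisense copies. Validate the assay yourself, and back it up with in situ detection of sense RNA plus glial markers.

Mouse thymus shows why I wouldn't trust a promoter. RIP-OVAhi gives Ova signal only in mature medullary epithelial cells, whereas RIP-mOVA gives it in several antigen-presenting subsets, including dendritic cells, possibly through antisense transcription. Your rats may differ, and their microglia could really express the sensor.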